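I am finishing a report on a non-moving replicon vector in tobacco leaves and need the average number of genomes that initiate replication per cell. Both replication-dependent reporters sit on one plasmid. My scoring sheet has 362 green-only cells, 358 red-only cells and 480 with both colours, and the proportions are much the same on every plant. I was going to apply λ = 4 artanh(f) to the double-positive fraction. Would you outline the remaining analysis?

Go ahead with that formula. It underestimates founder number when one colour supplies substantially more founders than the other, which can happen even on a shared plasmid. Such an imbalance would show up as unequal single-colour counts. Yours are practically identical, and the pattern holds across plants, so equal shares are appropriate.

You have 1,200 fluorescent cells, giving f = 480/1,200 = 0.40 and λ = 4 artanh(0.40) ≈ 1.7. For the average among fluorescent cells alone, divide by 1 − exp(−λ), which gives about 2.1. Label the two values clearly, since the first allows for cells with no founders.

For a confidence interval, draw whole plants with replacement, recalculate f and λ each time, and take the central 95% of the estimates. Include the three counts in your report so that readers can see the balance.

Describe the result as a mean for lineages that became detectable, under the usual assumptions that founders are independent and Poisson-distributed and that replicons stay in their original cells.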